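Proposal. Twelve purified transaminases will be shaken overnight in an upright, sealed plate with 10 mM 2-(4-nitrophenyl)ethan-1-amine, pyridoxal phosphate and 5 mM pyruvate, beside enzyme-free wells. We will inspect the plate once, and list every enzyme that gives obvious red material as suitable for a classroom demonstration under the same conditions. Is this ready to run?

Review. Spontaneous colouring of the donor might be a concern, but the enzyme-free wells would reveal it.

The signal is a precipitate, and cloudy, unevenly settled material gives an unreliable measure of amount. That will apply here too. If you wanted yields or progress curves, you would need to shake the plate inverted, gather the solid as a transparent layer on clear adhesive film, and take every reading upright through that one film.

Your list, though, depends only on whether someone can see red. An opaque red well and a red sediment both count, and neither is converted to a concentration or used to rank the enzymes. The class will also be viewing the same kind of suspension that you score. Run the plate upright as proposed, and record yes or no against the controls.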